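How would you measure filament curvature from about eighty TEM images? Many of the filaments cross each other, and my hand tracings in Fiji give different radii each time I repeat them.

I would fit splines with Fiji's Kappa plugin, because fitting to the image reduces the clicking jitter that curvature calculations amplify.

1. Calibrate each image and apply the same mild Gaussian blur, about 1 to 2 pixels.
2. Select stretches between crossings, using a fixed minimum length such as 100 nm.
3. Place a few control points at consistent spacing, fit, and export mean absolute curvature. Avoid averaging radii, which become enormous for nearly straight filaments.
4. Repeat twenty filaments blind to check that tracing error is well below the difference you care about.
5. Summarise by independent preparation, since filaments on one grid aren't independent replicates.

If too few clear stretches remain, try SOAX, which traces through junctions, and inspect its overlays. Diluting the next grids will reduce crossings.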